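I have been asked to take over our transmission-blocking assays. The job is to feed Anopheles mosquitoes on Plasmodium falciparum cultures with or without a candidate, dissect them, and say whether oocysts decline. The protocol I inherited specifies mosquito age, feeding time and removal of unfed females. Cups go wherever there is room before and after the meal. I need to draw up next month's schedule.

"Wherever there is room" bothers me, because some of those places are dark. My first thought is that light only changes appetite, which sorting for engorgement would handle. But in Anopheles coluzzii, darkness from a few hours before the meal until next morning can raise prevalence and oocyst numbers without a detectable change in meal size. Feeding everyone together won't protect me either. Dark controls could give me false blocking, and dark treated cups could hide real activity.

So I will write in one regime for everybody: three dark hours beforehand, foil during feeding, about 18 hours in an opaque box, then the normal 12:12 cycle. Every location gets both controls and treatments, and I will check temperature and humidity inside the boxes.

The effect is known from only one laboratory, and I can't assume it for morning feeds or other species. I will split cohorts and cultures between dark and lit cups in one incubator over several feeds, checking meal sizes too. Then I can compare prevalence and counts within each feed.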